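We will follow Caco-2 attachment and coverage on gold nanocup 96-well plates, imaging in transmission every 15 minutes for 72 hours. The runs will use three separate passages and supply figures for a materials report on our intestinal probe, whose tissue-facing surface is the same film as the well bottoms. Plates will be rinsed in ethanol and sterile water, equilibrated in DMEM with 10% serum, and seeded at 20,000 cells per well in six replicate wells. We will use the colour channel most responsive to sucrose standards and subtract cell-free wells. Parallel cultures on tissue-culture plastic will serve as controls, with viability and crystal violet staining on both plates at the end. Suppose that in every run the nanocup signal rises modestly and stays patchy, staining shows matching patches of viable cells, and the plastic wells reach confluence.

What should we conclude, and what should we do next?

A modest plasmonic signal would not by itself establish poor coverage. The nanocups sense only a thin layer above the gold, so a complete monolayer with few close contacts could look patchy, and adsorbed serum could consume some of the response. Here, however, crystal violet shows cells in the same patches, with gaps between them, and the cell-free wells account for serum adsorption and drift. The optical reading appears to be right.

The missing cells could have gone several ways. They might have washed off during staining, but the patches were already present in the live images. A weak inoculum is hard to reconcile with confluence on plastic across three passages. Residual ethanol is unlikely after a water rinse and equilibration, and viable patches argue against strong toxicity, although dead cells can float away unstained. Cells may also have failed to attach, gathered into islands or spread slowly. The existing time series should help distinguish these, but each would still be a description of how Caco-2 cells behave on this surface.

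If the plate were merely a sensor for studying monolayers, a collagen coating would be the obvious remedy. In this case the film is the material under test, because it is also the face of the probe. Coating it or seeding more heavily to force confluence would yield better-looking figures that answer a different question.

The reasonable conclusion, held with fair confidence, is that the serum-conditioned film supports viable Caco-2 attachment but only incomplete coverage over 72 hours, under conditions in which plastic reaches confluence. That does not establish how the probe will behave against mucus-covered intestine, or whether limited adhesion is undesirable there. The work should go ahead as designed, and the report should present the time courses, matching stains and plastic controls as its finding.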